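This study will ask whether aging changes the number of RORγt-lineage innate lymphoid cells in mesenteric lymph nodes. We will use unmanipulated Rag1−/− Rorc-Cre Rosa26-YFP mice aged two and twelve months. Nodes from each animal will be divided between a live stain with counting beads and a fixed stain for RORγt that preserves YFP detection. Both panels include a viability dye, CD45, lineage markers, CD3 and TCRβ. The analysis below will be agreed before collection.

Count the lineage-negative, CD3-negative, TCRβ-negative, YFP-positive leukocytes directly as fate-mapped ILCs. That definition becomes unreliable in mice with T cells, where abundant reporter-positive αβ T cells can downregulate CD3 and their receptor together and fill much of the gate. Excluding CD5-positive cells is then necessary. This colony is RAG1-deficient and receives no transferred cells, so it has no mature T cells at either age. The planned panels are adequate as they stand.

The analysis will proceed as follows.

1. Process young and old animals together on each collection day, taking the entire node chain and recording the fraction used in each stain.
2. Calculate compensation from single-color controls. Set the YFP boundary with reporter-negative cells and use fluorescence-minus-one controls for boundaries that are unclear.
3. With age labels concealed, gate live, single, CD45-positive cells. Remove events positive for lineage markers, CD3 or TCRβ, and retain the YFP-positive population.
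4. Calculate its frequency among live, single, CD45-positive cells. Use this value without subtracting a T cell fraction, since a correction taken from immunocompetent mice would remove real ILCs from the estimate.
5. Calculate ILCs per animal as (gated events ÷ bead events) × beads added ÷ fraction of the suspension stained.
6. Apply the same gate to the fixed aliquot and measure the RORγt-positive proportion. Multiply it by the total from step 5 to estimate current ILC3s. This step is needed because YFP persists in cells that have stopped expressing RORγt.
7. Compare log-transformed counts between ages, with the mouse as the unit and collection day as a blocking factor. Report the ratio of geometric means and its 95% confidence interval.

The report will show the full gating sequence and each animal's value. It will state the genotype prominently, because ILC abundance in mice without adaptive lymphocytes need not match that in normal mice.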